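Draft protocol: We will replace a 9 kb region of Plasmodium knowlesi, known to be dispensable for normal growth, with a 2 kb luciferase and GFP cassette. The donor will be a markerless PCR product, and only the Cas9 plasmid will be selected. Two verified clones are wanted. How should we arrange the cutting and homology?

Comments: The usual fear, that edited parasites will be outgrown, is answered by the region being dispensable.

More consequential is that the design will rest on a rule learned in other organisms, namely that editing collapses far from a cut. A rule preserves the rates of the cases that produced it, and projects them onto newcomers. CT software designed for iodine does this when it gives calcium an iodine-sized correction for body size, and overshoots. Here we would apply too large a penalty for distance, and spend time on a second guide or hundreds of clones.

The penalty in P. knowlesi is gradual, and arm length offsets much of it. Provisional figures for arms 5 kb from the cut are 14% edited at 400 bp and 55% at 800 bp. Please revise as follows.

1. Choose one good central guide, leaving each arm about 4.5 kb away.
2. Attach arms of at least 800 bp, giving a donor of about 3.6 kb.
3. Measure the fluorescent fraction after recovery.
4. Screen about twelve clones for both junctions and loss of the region.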